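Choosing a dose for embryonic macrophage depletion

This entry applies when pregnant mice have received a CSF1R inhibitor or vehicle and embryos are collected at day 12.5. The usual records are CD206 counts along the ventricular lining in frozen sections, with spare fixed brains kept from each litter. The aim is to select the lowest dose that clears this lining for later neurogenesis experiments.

Base the dose on thick slices re-embedded in agarose before staining. Mounted cryosections shed surface macrophages, so an inadequate dose can appear to have cleared them.

1. Match embryonic stages closely, because surface density falls steeply by day 13.5.
2. Set unopened brains in agarose and cut vibratome slices of about 500 µm, which leaves an interior well away from the blade.
3. Drop agarose gently over each slice before further handling. This matters most, since nothing surrounds the newly exposed cells. Let it solidify under a coverslip, then lift the coverslip off.
4. Stain the encased slice for CD206 to find macrophages and ZO-1 to trace the lining. Include Iba1 in animals lacking a reporter.
5. Count attached cells per area in evenly stained interior confocal planes, because poor labeling also mimics depletion. Tally unattached cells separately.
6. Check retention in every dose group, ideally by imaging a reporter before and after staining. The method has little validation, and Iba1 counts and drugs that might change adhesion need their own checks.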